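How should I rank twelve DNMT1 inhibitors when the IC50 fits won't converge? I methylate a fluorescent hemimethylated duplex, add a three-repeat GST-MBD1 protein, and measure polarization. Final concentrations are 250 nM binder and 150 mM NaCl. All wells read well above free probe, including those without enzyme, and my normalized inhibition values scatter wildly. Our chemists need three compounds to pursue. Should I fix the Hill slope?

Constraining the fit won't help, because these readings probably don't track conversion. Tandem MBD1 barely distinguishes substrate from product at 150 mM NaCl, likely because nonspecific charge interactions dominate. Your normalization then divides by a control difference close to zero.

Repeat the measurement with final concentrations of 400 mM NaCl and 1.5 µM binder. Raise both, since salt also lowers affinity. Labs have had mixed success, so first titrate binder into pure substrate and pure product, reaching several micromolar at salt levels from 150 to at least 400 mM. Look for widely separated curves with product nearly saturating, then confirm that blends of the two give a straight calibration line. Competitor DNA hasn't been tested as an alternative.

Run the dose series without NaCl so that DNMT1 stays active. Stop with one volume of 3 µM binder in 800 mM NaCl, adjusted if your titration calls for it, and read after 10–15 minutes. Convert polarization to product fraction and refit.

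Before choosing your three, test each compound on a 1:1 substrate and product blend without enzyme. Anything that blocks MBD1 can masquerade as a potent inhibitor.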